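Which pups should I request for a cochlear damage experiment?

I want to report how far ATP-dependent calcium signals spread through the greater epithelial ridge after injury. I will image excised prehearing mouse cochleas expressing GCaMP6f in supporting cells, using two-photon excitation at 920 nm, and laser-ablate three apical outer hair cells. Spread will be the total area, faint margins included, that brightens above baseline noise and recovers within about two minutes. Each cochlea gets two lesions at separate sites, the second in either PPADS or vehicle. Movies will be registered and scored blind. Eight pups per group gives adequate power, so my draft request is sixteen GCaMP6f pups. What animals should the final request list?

We are counting anything that brightens and recovers as calcium, so we should ask what else in this preparation could do that. The ablation can leave a fluorescent scar, but that stays near the outer hair cells and persists. Released ATP also makes supporting cells shrink, which registration only partly corrects. And the prehearing ridge produces spontaneous waves, although their timing and origin should usually distinguish them from a lesion response.

PPADS is coloured and could absorb some emitted light, but we would see that in the resting fluorescence. The first lesion might desensitise the tissue, which our vehicle group already covers. Neither calls for more animals.

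The 920 nm beam is harder to dismiss, because it also excites mitochondrial flavoproteins, whose green emission overlaps that of GCaMP6f. Their fluorescence changes with redox state, and injury or a calcium load could raise it reversibly within our two minutes. That would hardly matter in the bright centre of the wave. But we are including faint margins, where a thin rim adds considerable area. Blind scoring would count such a signal faithfully, and PPADS sensitivity would not expose it, since a metabolic response could itself be downstream of ATP.

Every pup in our draft carries the indicator, so none can show how much area we would score without it. That takes lesioned tissue lacking GCaMP6f, and a few littermates should reveal any consistent contribution.

Let's request sixteen GCaMP6f pups plus four age-matched, GCaMP6f-negative littermates. We will lesion, image and score the negatives identically, splitting their second lesions between PPADS and vehicle. Intrinsic brightening is only a risk, and I expect most of the signal to be calcium, but we need these animals to trust the margins.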